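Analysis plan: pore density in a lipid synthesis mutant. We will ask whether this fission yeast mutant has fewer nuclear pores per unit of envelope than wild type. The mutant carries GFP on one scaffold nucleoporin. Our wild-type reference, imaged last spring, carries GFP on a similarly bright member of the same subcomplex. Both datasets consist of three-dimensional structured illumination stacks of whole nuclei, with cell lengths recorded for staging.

The two strains carry different tagged nucleoporins, so a direct comparison would confound genotype with marker. Markers can yield consistently different counts despite similar brightness and shared subcomplex membership. The evidence comes from one species and pipeline, with little replication, so we will measure our own offset.

We will construct a wild type carrying the mutant's tag and establish its baseline over independent replicates, with the old reference alongside. Every experiment will include the mutant and this new control, since counts also shift between replicates.

Spot detection settings will be checked visually and then frozen. For cells at the same cycle stage, density will be the spot count divided by the area of a convex hull fitted to the spots. Lobed nuclei will be flagged because hulls misrepresent them.

The primary outcome will be each density divided by the mean of that experiment's same-marker control, reported across replicates.

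We will check any decrease against background-subtracted nuclear fluorescence per area in unreconstructed images. Unchanged fluorescence would raise the possibility of clustering.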